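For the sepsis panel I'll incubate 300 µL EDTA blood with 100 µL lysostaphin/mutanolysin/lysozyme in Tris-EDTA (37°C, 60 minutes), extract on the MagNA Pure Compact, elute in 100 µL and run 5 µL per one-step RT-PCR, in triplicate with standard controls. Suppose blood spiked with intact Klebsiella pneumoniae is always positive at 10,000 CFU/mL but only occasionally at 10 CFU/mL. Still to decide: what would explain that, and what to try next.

Too few cells are being sampled, so try more blood. At 10 CFU/mL, 300 µL holds about three organisms, and each reaction receives 5% of the eluate, or 0.15 genome equivalents. For a single-copy target, roughly one well in seven would be positive even with perfect recovery. At 10,000 CFU/mL, each receives about 150.

Could the warm incubation be destroying Klebsiella template? EDTA suppresses DNases, so major DNA loss is unlikely, and sampling alone predicts this pattern.

Next, selectively lyse the blood cells in 5 mL, pellet the bacteria and extract the pellet. Eluting in 50 µL gives roughly five genomes per reaction before losses. Retest at 10, 30 and 100 CFU/mL.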